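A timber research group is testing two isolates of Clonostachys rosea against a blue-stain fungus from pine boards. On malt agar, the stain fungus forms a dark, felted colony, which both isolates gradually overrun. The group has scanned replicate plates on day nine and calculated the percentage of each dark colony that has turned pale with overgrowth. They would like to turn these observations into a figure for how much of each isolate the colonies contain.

The host is an opaque felt, so the scanner sees only its top. Trichoderma can invade such colonies from below, and although Clonostachys may behave differently, vertical sections would let you check.

The amount of invader equals occupied area × mean thickness × density. A scan supplies only the visible part of the first term. A single-copy DNA target, however, accompanies every genome wherever it lies.

Suppose the colony holds T such copies. Harvesting everything inside its outline, right down to the agar, captures them in mass M. After freezing and homogenization, a portion of mass m holds Tm/M. Eluting its DNA in volume V, diluting D-fold and pipetting volume v delivers N = T × (m/M) × (v/V)/D copies, assuming full recovery.

In absolute qPCR with Clonostachys-specific primers, each cycle multiplies the target by a nearly constant factor, so known standards follow Cq = a + b × log10(N). Rearranging gives T = 10^((Cq − a)/b) × D × (V/v) × (M/m).

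Compare log10(T) between isolates across replicate plates. Similar extraction losses cancel, but spores and dead cells count too.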